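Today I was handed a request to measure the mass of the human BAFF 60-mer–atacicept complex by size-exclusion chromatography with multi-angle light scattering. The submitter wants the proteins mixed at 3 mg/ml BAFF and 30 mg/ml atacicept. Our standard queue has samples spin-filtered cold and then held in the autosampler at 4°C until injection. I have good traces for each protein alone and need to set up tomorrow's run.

This complex is nearly insoluble on ice but returns to solution as whole, receptor-covered particles at room temperature. Cold filtration could therefore leave me measuring nothing but spare atacicept, and I might wrongly blame permanent crosslinking.

I will check that a chilled drop clears on the bench. If so, I will collect the cold precipitate, dissolve it in room-temperature buffer and only then clarify it. The autosampler cooling must be off, with the column and running buffer at room temperature too. Any pellet gets warmed before I write it off.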